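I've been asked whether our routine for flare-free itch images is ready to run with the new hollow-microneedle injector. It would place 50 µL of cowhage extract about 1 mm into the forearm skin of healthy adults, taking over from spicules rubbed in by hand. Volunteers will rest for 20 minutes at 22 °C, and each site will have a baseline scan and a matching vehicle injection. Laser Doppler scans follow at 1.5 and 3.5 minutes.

The obvious worry is redness from the device itself, but the vehicle sites will show me how much that contributes.

What holds my attention is that we are keeping the substance and changing how it gets in. A stimulus can look selective partly because its usual delivery touches only some of the cells able to respond. Put it somewhere else in the tissue and it may find the rest.

Spicules lodge very superficially, whereas this device leaves fluid in the dermis. Cowhage extract given through an ordinary needle produces a broad axon-reflex flare, around 14 cm² where spicules give around 1 cm², probably because it reaches deeper mechano-insensitive C-fibres. I can't be certain that microneedles do the same, but I suspect it, and then our supposedly flare-free images would be full of flare.

So the routine isn't ready. I'll keep cowhage for spicules only, and load the injector with β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both itch without widespread flare when 50 µL is injected conventionally. Since the device is new, I'll pilot each against vehicle and histamine. Before approving either, I want to see peak itch of at least 1 out of 10, with vasodilation staying near or below 1 cm².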